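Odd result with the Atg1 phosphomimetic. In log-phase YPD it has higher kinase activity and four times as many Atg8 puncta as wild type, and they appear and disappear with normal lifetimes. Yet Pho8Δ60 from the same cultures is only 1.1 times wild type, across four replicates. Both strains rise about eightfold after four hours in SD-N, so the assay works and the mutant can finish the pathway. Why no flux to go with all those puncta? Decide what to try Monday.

My best guess is that division in YPD dilutes activated Pho8Δ60, hiding real flux even at matched growth rates. Starved cells barely divide, so SD-N doesn't test this.

On Monday I'll arrest both strains and atg1Δ at OD600 0.3 with fresh 200 mM hydroxyurea, in YPD and synthetic medium, assaying at four and eight hours beside untreated log-phase and starved controls. A mutant-only rise, with Sch9 still phosphorylated (TORC1 active), would support constitutive autophagy. A wild-type rise would suggest drug stress.

If it stays flat, the puncta may make small Cvt-like vesicles carrying little cytosol, or abort. I'll then blot for GFP-Atg8 cleavage and Ape1 maturation. Ape1 may already be mostly mature, so I'll trust GFP more.

If delivery is up, I'll size autophagic bodies by EM in pep4Δ and delete ATG19 to test for Cvt traffic, since Atg11 also supports bulk autophagy. If not, I'll check Atg2 recruitment to the puncta.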